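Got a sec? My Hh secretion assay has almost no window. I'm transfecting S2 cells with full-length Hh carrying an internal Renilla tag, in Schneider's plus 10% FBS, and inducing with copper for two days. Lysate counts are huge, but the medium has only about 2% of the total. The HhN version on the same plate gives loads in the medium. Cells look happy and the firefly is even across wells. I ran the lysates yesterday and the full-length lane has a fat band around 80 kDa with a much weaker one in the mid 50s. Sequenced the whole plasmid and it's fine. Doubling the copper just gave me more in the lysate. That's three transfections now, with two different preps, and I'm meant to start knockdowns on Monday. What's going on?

Your blot points to poor autoprocessing. The 80 kDa band fits uncleaved precursor, which glows but largely stays inside, and the mid 50s band fits mature tagged Hh. HhN needs neither cleavage nor cholesterol, so it bypasses this step.

Most likely cholesterol is limiting. Cleavage consumes it, S2 cells can't make it, and 10% FBS may not supply enough for overexpressed Hh. Add a water-dispersible cholesterol concentrate for cell culture at 0, 0.5×, 1× and 2× (1× is 4 µL/mL of a 250× stock), treating HhN alike. Start today, ideally about five days before induction, and include it in every medium change. Look for a shift towards the smaller band and more release, with no rise for HhN. Use the lowest dose at which processing plateaus and cells stay healthy.

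You may also be overloading processing, given the copper result. Try five- and twentyfold less Hh plasmid, topped up with empty vector, and 100 to 250 µM copper. Change the medium after 24 hours and collect overnight.

If neither helps, the tag may hinder folding or cleavage despite a correct sequence. Blot untagged Hh alongside with an Hh antibody. If only that cleaves well at matched expression, add flexible linkers, move the tag or request a validated reporter.

Even mature Hh is mostly retained, so a few percent release may be workable. Spin the medium before reading, and use Monday for Syntaxin 5 and dispatched versus control dsRNA (dispatched doesn't always score in S2 cells), holding the other knockdowns until you see a reproducible drop. If you don't, blotting medium for untagged Hh will handle a short gene list while you rebuild the reporter.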